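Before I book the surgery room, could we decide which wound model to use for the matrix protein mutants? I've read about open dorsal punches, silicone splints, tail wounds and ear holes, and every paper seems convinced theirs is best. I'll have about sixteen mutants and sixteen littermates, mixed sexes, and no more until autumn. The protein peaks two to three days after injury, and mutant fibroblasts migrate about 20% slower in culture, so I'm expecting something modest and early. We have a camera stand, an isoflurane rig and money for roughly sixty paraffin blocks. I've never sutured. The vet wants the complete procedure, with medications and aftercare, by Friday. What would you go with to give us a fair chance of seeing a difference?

I'd use two open 6 mm dorsal punches per mouse. They need no sutures and suit early measurements, although contraction makes histology essential. Splints limit contraction but take practice, tail wounds suit slower epithelial healing over weeks, and ear holes mainly test regeneration.

Harvest eight mice per genotype on day 3 and eight on day 5, balanced by sex and ideally seven to nine weeks old. Make day 3 epithelial tongue length your primary outcome, scored blind, and photograph daily with a ruler. Bisect and embed one wound per mouse, using 32 blocks, then embed the second day 3 wounds, bringing you to 48. Average within each mouse. A subtle effect could still escape, so don't add time points.

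For the vet, propose isoflurane at 3 to 4% for induction and 1.5 to 2% for maintenance, eye lubricant, warming, clipping, antisepsis and one punch through a lifted midline fold. Give extended-release buprenorphine beforehand at the formulation's mouse dose, or standard buprenorphine at 0.1 mg/kg subcutaneously every six to eight hours for 48 hours. Explain that NSAIDs could mask your early phenotype. Ask to omit bupivacaine at the wound too, since it can slow closure for days and hide a genotype difference even when both groups receive it. This varies between labs, so if the vet wants it, check it against saline in spare wild types first, with buprenorphine for all.

Leave wounds undressed, provide softened food, separate fighters, and check twice daily with daily weights. Specify rescue analgesia, your euthanasia method and endpoints of infection, unrelieved pain or 15% weight loss. Practise punching and sectioning on surplus carcasses first.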